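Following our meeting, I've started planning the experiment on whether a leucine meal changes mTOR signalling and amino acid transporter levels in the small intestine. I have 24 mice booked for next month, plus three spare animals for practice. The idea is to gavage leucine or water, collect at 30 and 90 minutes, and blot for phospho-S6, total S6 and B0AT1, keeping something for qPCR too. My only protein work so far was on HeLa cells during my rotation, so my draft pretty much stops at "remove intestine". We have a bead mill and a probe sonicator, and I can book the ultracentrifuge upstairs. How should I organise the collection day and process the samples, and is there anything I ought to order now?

I'd make a whole lysate for S6 from immediately frozen mucosal scrapings, and a membrane fraction for B0AT1 from isolated villi. Speed matters much more than with HeLa cells, because gut proteases and phosphatases act within minutes. However, scraping can leave some transporters badly degraded, probably by mixing ruptured cells with digestive proteases.

Run six mice per group over two mornings, balancing groups across days. Fast each for about six hours, and stagger gavages so that kills fall 15 minutes apart. A common leucine dose is 1.35 g/kg, given as a well-mixed suspension. Check both against your animal protocol.

With a helper, take the same 10 cm of jejunum, measured from the pylorus. Flush with ice-cold PBS containing inhibitors and open on chilled glass. Scrape 3 cm with a slide and snap-freeze portions for lysate and RNA within five minutes.

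Gently wipe mucus off the remainder and wash 1 to 2 cm pieces three times in cold calcium- and magnesium-free PBS. Rotate in PBS with 2 mM EDTA and inhibitors for 30 minutes at 4°C. Release villi by inverting in fresh PBS, pellet at 400 g for five minutes and freeze.

For S6, bead-mill frozen mucosa in ten volumes of cold RIPA with protease and phosphatase inhibitors, then clear at 14,000 g for 15 minutes. Load 20 µg, block in BSA, and measure phospho and total S6 on parallel blots.

For B0AT1, homogenise villi in detergent-free sucrose buffer with inhibitors, clear at 1,000 g for ten minutes, then pellet membranes at 100,000 g for an hour. Warm in sample buffer at 37°C for 20 minutes, since boiling aggregates transporters, and normalise to total protein staining. If your question is recruitment to the apical surface, which is plausible by 90 minutes, prepare brush borders by magnesium precipitation instead.

Order the three antibodies now, choosing a knockout-validated B0AT1 if possible, plus inhibitor cocktails, PMSF, EDTA, leucine, gavage needles, bead tubes, RNA reagents and primers. Take your practice mice all the way to finished blots, including one given leucine and one water. B0AT1 may tolerate scraping, so compare both preparations and scrape everything if it stays equally intact.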